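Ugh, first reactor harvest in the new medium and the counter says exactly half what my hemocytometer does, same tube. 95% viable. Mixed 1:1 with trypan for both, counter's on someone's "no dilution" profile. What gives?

Almost certainly it's the "no dilution" profile. Mixing 1:1 with trypan halves the cell concentration, and your hemocytometer calculation presumably multiplies by two to correct for that. If the counter doesn't, it reports exactly half. Viability is a ratio, so the 95% stands either way.

Open the profile and check the dilution factor or trypan correction, then recount a fresh mix with the factor set to 2. Some counters already assume 1:1 trypan and use the dilution field only for additional dilution, so make sure the correction is applied just once. If it was missing, double the original reading and carry on with your harvest.

If the counter was already correcting, check your hand calculation. Cells per mL should be the average count per large corner square times 2 times 10,000, so an average of 50 means 1 million per mL. Applying the two twice, or dividing four squares by two, would give the same exact mismatch.

Only if both calculations hold up would I look at the counter's image. Check that the cells are in focus, that small ones aren't excluded by someone else's size gates, and that clumps aren't being scored as single cells. Those errors usually give a less tidy ratio. Adjust the gates or gently pipette the sample to break up clumps, and use the hemocytometer number if you need to seed in the meantime.

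Nothing here points to a problem with the new medium. Save your own profile with the trypan ratio in its name, and check which profile was used for your old medium counts before comparing yields.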